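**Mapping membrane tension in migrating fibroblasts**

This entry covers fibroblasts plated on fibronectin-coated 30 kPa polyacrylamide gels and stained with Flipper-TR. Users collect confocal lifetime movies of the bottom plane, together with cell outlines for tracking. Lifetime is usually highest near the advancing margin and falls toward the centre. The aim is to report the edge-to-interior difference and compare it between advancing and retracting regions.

On glass or PDMS, adhered membrane reads about 0.25 ns below free membrane. Upturned membrane at the outline then creates a 1–2 µm rim unrelated to actin, which calls for an arrested-cell baseline. These cells are on 30 kPa polyacrylamide, within the 0.1–50 kPa range where that offset is not evident. Use the ordinary edge-to-interior comparison.

1. Segment the plasma membrane in each frame, because labelled internal membranes would distort the averages.
2. Classify edge sectors using thresholds of ±0.2 µm/min, so that advancing and retracting regions are not averaged together.
3. Bin lifetime from the outline to at least 10 µm where possible. Stiffer gels support lateral gradients, and a reference at 5 µm could lie within one.
4. Subtract interior lifetime from edge lifetime for each class. Keep the outermost bins, since there is no adhesion rim to remove.
5. Summarise by cell, because sectors from one cell are not independent.
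6. Report nanoseconds unless you have calibrated these fibroblasts, because lipid composition also influences lifetime.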